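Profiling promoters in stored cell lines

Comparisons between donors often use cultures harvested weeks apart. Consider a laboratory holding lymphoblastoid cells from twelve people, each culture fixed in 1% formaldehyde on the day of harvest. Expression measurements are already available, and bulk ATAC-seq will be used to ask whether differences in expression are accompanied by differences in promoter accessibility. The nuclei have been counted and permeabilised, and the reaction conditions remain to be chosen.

For this purpose, tagmentation should run at 55 °C. The conventional 37 °C comes from native nuclei, which lose transcription start site (TSS) enrichment when heated. Fixed nuclei respond in the opposite direction, reaching about one and a half times the enrichment.

Incubate 20,000 nuclei with 1 µL loaded Tn5 in a 20 µL reaction containing 1× Nextera or Omni buffer, 0.01% digitonin and 0.1% Tween-20. After 30 minutes without agitation, add 60 µL reversal solution (10 mM Tris, pH 8.5, 0.067% SDS and 1.33 mg/mL proteinase K). Purify after 15 hours at 65 °C and 1,000 rpm.

The main cost is sequencing. Roughly half of a fixed library may be mitochondrial, and heat increases that share. Enhancer coverage also dips slightly, so 37 °C remains reasonable for enhancer projects or tight budgets. A benefit at CTCF sites is uncertain.

Other lines and heavier fixation may respond differently. Before committing all donors to one temperature, pilot both, examining TSS enrichment (peak aggregate TSS coverage over coverage 2 kb away), mitochondrial fraction and nuclear reads in independently defined peaks together.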